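When does a positive signal show that a process has finished?

Entry of the dye ethidium is often taken to mean that a cell's P2X7 receptors have opened a large pore. Yet some cells admit ethidium, by an unknown route, while excluding a bigger dye. Counting ethidium-positive cells credits them with a pore that a harder test fails to find.

Cohesin is a protein ring that is loaded around DNA. Circular DNA that stays with it through cold salt washes is usually counted as loaded, but an unfinished intermediate survives those washes too. Prolonged warm salt treatment removes the intermediate and leaves the completed product.

Both tests can be passed by something short of the outcome claimed, so both overstate success.

**Exercise**

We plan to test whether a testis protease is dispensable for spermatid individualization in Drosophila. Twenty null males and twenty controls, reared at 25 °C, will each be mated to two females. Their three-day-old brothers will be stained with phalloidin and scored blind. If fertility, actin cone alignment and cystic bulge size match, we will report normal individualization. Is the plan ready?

**Solution**

Every readout here can be satisfied by incomplete work. Travelling cones, like ethidium entry, show activity without establishing the full function. A cyst whose cones have passed without enclosing its spermatids gets counted as finished, like the cohesin intermediate. Fertility adds little, since good cysts supply sperm beside failed ones. Indeed, all three readouts can pass with about half the cysts failing completely, although how often mutants behave this way is unknown. The protease could be wrongly dismissed.

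The plan needs a stricter test, which here means looking directly. Cross-section testes from several males of each genotype for transmission electron microscopy. Select central cysts with electron-dense major mitochondrial derivatives, since immature cysts normally share cytoplasm. Score whether each of the 64 spermatids has its own membrane, then score retained cytoplasm separately. Report normality only if both defect fractions per male match controls within a preset margin.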